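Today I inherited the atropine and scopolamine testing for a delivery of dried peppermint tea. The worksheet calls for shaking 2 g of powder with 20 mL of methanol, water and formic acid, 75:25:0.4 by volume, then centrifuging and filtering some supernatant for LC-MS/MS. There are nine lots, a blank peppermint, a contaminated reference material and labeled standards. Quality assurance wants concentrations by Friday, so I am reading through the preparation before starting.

The signal in this assay comes from alkaloid that dissolves out of the powder and remains in the liquid I sample. I should therefore follow where that liquid goes.

Water is a concern when these compounds are extracted from tea by citrate-buffered QuEChERS. There, salts force water and acetonitrile into separate layers at about pH 5. Both alkaloids are protonated, and the likely reason for the weak peaks is that much of each stays in the layer nobody injects. With that procedure, I would start from dry powder and shake it in acetonitrile for half an hour.

My worksheet uses methanol and water with no salting out. They remain one liquid, and centrifuging merely settles the leaves. The alkaloids will certainly be charged in formic acid, but they have no second layer to escape into. Their charge helps them dissolve, and the water helps swell the plant fragments. Removing it would solve nothing and could weaken the extraction.

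So I will run the job as written:

1. I will mix each milled lot thoroughly, weigh 2 g and add the labeled standards.
2. I will add 20 mL of the acidified aqueous methanol and shake for the worksheet's usual time.
3. I will centrifuge, filter a portion of the supernatant and inject it alongside calibrants containing the same labeled standards.
4. I will convert area ratios to ng/mL and multiply by 20 mL/2 g to obtain µg/kg, allowing for any further dilution.
5. I will take the blank, a spiked blank and the reference material through the same steps, and check retention times and ion ratios.

If those routine controls pass, the nine results can go out on Friday.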